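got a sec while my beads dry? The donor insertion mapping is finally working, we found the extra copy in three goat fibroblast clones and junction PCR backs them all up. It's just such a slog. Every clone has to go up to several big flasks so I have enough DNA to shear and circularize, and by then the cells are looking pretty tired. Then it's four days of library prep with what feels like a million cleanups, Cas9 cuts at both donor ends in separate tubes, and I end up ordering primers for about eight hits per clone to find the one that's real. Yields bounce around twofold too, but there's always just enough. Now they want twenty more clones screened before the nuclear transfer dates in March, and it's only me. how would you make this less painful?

I'd drop the circles and switch to tagmentation with donor-anchored PCR, as in UDiTaS. It needs about 50 to 100 ng, so a 24-well culture is plenty, and twenty clones fit on one plate in a day or two. Read outward from both donor ends, and try your three confirmed clones first.

If you keep the circles, try enzymatic fragmentation instead of shearing. It can improve recovery enough to spare you the big flasks. Pilot about 4 µg of EDTA-free DNA per cleavage reaction and check the yield.

Meanwhile, freeze early-passage vials for nuclear transfer and check donor copy number by ddPCR. If extra copies disqualify a clone, you needn't map it at all.

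Only order primers for hits with several independent fragments, ideally from both junctions. Extra hits shared across unrelated clones are usually artifacts.

If the pilot isn't working within two weeks, send your shortlist for 30× whole-genome sequencing to protect March. The twofold yield variation is normal, so leave that alone.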